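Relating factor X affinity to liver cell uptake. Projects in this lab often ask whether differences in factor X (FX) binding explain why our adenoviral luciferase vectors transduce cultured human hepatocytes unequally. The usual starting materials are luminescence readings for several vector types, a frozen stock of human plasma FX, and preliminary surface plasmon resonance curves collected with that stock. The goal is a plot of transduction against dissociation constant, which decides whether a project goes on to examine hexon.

Build the plot only from affinities measured after inactivating factor Xa. Traces of this protease in plasma FX can disturb some adenovirus types and spare others, shifting individual points enough to suggest or hide a trend even when one stock supplied them all.

1. Bring thawed FX to 125 µM GGACK and keep it on ice for 30 minutes. This is the essential step for every vector. The inhibitor irreversibly blocks Xa, while the Gla domain of FX remains available to bind hexon.
2. Dialyze FX and vectors in separate containers at 4°C, using 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. This clears unreacted GGACK and matches the buffers.
3. Confirm inhibition with a chromogenic Xa substrate, because gels cannot show it.
4. Read A280, since dialysis can change the concentration. Over 1 cm, 1.16 corresponds to about 17 µM human FX.
5. Supplement fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20. This running buffer limits nonspecific sticking.
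6. Immobilize about 300–5,000 response units on an unused chip, as earlier surfaces may be damaged. Stay low to limit mass transport effects.
7. Run at least four concentrations around a pilot KD at 50 µL/min, repeating one to check stability. Lengthen one dissociation for tight binders so that decay is measurable.
8. Release the calcium-dependent binding with two minutes of running buffer containing 3 mM EDTA in place of both divalent cations. Re-equilibrate for one minute.
9. Subtract references and blanks, fit a global 1:1 model, and plot KD = koff/kon. Omit poor fits, whose constants are unreliable.

The Xa precaution rests on experience, with no established mechanism or error size. To assess your older values, test inhibited against mock-treated FX on fresh surfaces of each vector. Even a convincing trend needs hexon-specific controls before you attribute it to hexon.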